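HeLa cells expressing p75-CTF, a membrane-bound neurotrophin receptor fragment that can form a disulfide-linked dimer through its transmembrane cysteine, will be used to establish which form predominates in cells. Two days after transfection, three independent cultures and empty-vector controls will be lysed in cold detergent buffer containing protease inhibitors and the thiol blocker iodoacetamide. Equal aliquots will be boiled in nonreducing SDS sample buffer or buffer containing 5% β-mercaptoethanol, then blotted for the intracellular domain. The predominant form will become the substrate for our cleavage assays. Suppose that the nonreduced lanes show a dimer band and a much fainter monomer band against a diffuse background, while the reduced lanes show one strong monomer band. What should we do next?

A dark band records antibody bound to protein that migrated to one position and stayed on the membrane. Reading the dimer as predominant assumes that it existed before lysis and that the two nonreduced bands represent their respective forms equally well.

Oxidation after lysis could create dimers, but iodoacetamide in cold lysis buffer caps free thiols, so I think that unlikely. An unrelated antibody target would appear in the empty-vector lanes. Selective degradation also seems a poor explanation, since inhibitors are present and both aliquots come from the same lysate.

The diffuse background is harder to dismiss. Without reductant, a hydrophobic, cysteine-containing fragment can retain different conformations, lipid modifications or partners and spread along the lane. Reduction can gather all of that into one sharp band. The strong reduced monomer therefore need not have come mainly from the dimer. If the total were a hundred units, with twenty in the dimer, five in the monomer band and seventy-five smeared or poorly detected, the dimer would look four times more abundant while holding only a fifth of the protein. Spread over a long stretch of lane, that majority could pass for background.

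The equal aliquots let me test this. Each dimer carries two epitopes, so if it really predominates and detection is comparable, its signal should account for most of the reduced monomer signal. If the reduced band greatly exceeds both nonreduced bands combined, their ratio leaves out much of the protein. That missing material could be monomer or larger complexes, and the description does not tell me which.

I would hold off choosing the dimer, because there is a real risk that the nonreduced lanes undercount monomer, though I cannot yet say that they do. What would make the missing material identifiable? Running the same preparations again would reproduce the smear, while full reduction erases the distinction I care about. The sample buffer itself has to change.

Nothing in the design shows that any intermediate condition can separate those two effects. It has been observed experimentally that the transmembrane dimer of p75-CTF tends to survive 1% β-mercaptoethanol, while the smear clears and monomer signal returns. Aggregation is the suspected reason for the loss without reductant, but that is unproven, and the recipe itself has had little testing.

The next step is therefore a small titration of fresh lysate aliquots in 0%, 1% and 5% β-mercaptoethanol, spaced apart because reductant diffuses. I would look for a clean lane with a retained dimer, and verify that its two bands together approach the fully reduced signal. Only then would I rank the forms across the three cultures and choose a substrate. I am moderately confident that this will give readable lanes, though either form could still win.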